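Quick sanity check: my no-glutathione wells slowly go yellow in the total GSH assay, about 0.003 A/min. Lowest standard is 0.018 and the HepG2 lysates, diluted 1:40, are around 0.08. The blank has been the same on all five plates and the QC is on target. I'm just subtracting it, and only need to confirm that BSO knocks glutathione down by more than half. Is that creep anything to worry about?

No, that creep is normal. Glutathione reductase slowly reduces DTNB using NADPH even without glutathione, so the blank always yellows a little. Yours is about 4% of the lysate rate and a sixth of the lowest standard, and with a steady blank and an on-target QC, subtracting it is the right treatment.

Keep subtracting each plate's blank rate from both standards and samples, and normalize to protein or cell number, since BSO can affect growth. If 0.08 is your untreated raw rate, a halving would read about 0.04 A/min, comfortably within range. Should BSO push samples below the lowest standard, report them as below that limit, which still establishes more than 50% depletion at similar protein loading. You'd only need to rerun those at 1:10, with matching acid in the standards, if you wanted an exact figure.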